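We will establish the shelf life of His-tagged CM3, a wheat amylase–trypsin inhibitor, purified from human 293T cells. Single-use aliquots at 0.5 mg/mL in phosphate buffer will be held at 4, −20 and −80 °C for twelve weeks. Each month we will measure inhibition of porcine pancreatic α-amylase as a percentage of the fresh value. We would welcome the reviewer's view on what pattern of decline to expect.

Repeated freezing and thawing is the usual worry in such a study, but single-use aliquots dispose of it. My concern is that the assay was chosen for what the natural material does, while the sample is one component made in a foreign cell. A protein produced that way keeps its name without necessarily keeping its activity. It may lack its partners, carry a tag or different sugars, or fold differently.

In wheat, CM3 belongs to a mixed tetramer, and here it will be alone, although nobody knows whether that is the deciding difference. I expect no decline at all, because inhibition should be near zero on the first day. Every percentage would then be noise divided by noise, and twelve weeks would pass without separating the three temperatures.

Recombinant inhibitors of this family can lack both namesake activities. CM3 from 293T cells inhibits neither α-amylase nor trypsin, and the same holds for 0.19, CM1 and CM3 from Pichia. The 293T protein does inhibit α-glucosidase, which is your best-supported readout, though it rests on one report.

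Please pilot it before storing anything. Preincubate 50 µL of yeast α-glucosidase, about 0.1 U/mL in 100 mM phosphate at pH 6.8, with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow absorbance at 405 nm for 20 minutes. Fresh CM3 should inhibit dose-dependently, acarbose should inhibit, and a mock purification should not. If so, report activity remaining as 100 × IC50(fresh) / IC50(stored).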